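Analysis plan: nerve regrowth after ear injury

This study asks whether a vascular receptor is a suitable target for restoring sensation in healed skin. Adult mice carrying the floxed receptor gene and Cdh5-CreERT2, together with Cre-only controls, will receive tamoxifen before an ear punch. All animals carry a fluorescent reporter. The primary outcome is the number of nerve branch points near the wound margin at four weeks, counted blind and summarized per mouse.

Any genotype effect will be attributed to Cdh5-expressing cells. An endothelial attribution would be premature because dorsal skin perineurium also expresses VE-cadherin, undergoes recombination with this line and can influence branching when it loses a receptor. As injured adult ear may differ, we will look there for reporter-positive, CD31-negative sheaths around axons.

Naming either cell type will require replication with a discriminating driver: an endothelial line confirmed to spare perineurium, or Krt19-CreERT, validated in ear and scored per labeled nerve. Because the latter recombines sparsely, a null result will not exclude perineurium.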